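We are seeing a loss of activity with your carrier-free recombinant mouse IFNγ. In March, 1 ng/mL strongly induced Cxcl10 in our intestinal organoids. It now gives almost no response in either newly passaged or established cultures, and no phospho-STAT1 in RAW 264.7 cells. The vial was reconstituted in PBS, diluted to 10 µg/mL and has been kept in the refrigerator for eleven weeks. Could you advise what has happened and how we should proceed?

The IFNγ has most likely lost activity during storage. At 10 µg/mL without carrier, protein is readily lost to the tube walls, and eleven weeks in the refrigerator allows aggregation and degradation. Reconstituted cytokine is generally best refrigerated for only about a week. Failure in both organoids and RAW 264.7 cells points strongly to the reagent, and its activity cannot be restored.

We recommend the following:

1. Start with a new vial, keeping the old solution only for comparison. Raising the dose would give unreliable results because the remaining potency is unknown.
2. Spin the vial briefly and reconstitute it in the diluent specified on its datasheet, typically to at least 100 µg/mL. Let it dissolve without vortexing.
3. Dilute to no less than 10 µg/mL in sterile buffer containing 0.1% low-endotoxin BSA. If you must avoid carrier, keep the stock concentrated.
4. Freeze single-use aliquots of 10 to 20 µL in low-binding tubes at −80°C. Use them within about three months unless the datasheet allows longer, and prepare working dilutions on the day.
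5. Compare old and new material on RAW 264.7 cells at 0.1, 1 and 10 ng/mL for 15 to 30 minutes, with an untreated control. Blot for phospho-STAT1 (Tyr701) and total STAT1.
6. Confirm Cxcl10 induction in organoids after four to six hours at 1 ng/mL. Include lower doses if you optimised any experiments with the ageing stock, as fresh material may be considerably more potent.

A response to the new vial alone confirms that the old stock has failed. If neither works, check the antibody and phosphatase inhibitors using a known positive lysate or independently sourced IFNγ. If that IFNγ works while our fresh vial does not, please send us the lot number, reconstitution details and blot so that we can investigate and discuss replacement.

Please also review experiments run since March, as activity may have declined gradually and weak or negative results may need repeating.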